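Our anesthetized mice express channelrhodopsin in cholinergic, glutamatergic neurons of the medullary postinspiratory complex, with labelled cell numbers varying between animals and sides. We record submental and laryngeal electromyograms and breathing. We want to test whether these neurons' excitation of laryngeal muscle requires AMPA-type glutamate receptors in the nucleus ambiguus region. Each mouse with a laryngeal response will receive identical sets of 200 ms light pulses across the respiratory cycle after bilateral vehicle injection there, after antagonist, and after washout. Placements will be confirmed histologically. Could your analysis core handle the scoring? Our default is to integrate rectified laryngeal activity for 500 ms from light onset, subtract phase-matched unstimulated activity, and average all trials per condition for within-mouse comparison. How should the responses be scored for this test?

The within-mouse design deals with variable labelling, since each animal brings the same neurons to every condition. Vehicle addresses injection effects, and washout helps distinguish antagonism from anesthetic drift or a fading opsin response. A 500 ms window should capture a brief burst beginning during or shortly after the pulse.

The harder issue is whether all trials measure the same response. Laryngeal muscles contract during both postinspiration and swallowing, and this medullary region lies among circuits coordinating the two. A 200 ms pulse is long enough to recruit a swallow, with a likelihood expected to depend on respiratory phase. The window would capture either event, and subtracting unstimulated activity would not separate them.

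Whether they need separating depends on the claim, which is that these neurons' excitation of laryngeal muscle requires AMPA receptors in the injected region. A light-evoked laryngeal burst counts as that excitation whether or not it belongs to a swallow. If the antagonist makes bursts smaller, rarer or both, the same stimulus is producing less muscle activity, and the mean over all trials registers it. Distinguishing those routes would matter for locating the receptors on motor neurons or assigning them to one behaviour, but the test proposes neither.

The dependence on respiratory phase is already handled by delivering identical pulse sets across the cycle and subtracting phase-matched activity. Retaining every trial also means that complete failures count towards the effect. Sorting by response type would instead select trials on an outcome that the drug itself may change.

The core can therefore use the default: integrate rectified laryngeal activity for 500 ms, subtract the unstimulated baseline from the same condition, and compare the averages within each mouse. Loss of the response under antagonist, with recovery on washout and confirmed placements, would support the requirement, while a partial reduction would show a contribution.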